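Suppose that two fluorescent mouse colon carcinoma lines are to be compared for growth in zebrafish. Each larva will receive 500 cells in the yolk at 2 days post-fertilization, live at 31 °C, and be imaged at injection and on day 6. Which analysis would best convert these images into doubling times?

Any rate drawn through two distant points assumes an unbroken trend, although a quantity may surge and recede between them. In allergen-challenged mouse lungs, dendritic cells can temporarily pick up a macrophage dye, possibly by engulfment, and checks at either end miss the episode.

Here the hidden episode would be expansion followed by cell loss, making division look too slow. Mouse melanoma can behave this way, dropping at 5 to 6 days post-fertilization, perhaps through rejection. These carcinomas may or may not follow suit.

The analysis therefore depends on a daily imaging pilot comparing yolk with the perivitelline space. Laboratories disagree, and yolk grafts can rise, level off or fade despite growth elsewhere. Replace doubling times with burden ratios: peak/initial and final/peak if the curve turns over, or final/initial if it does not.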